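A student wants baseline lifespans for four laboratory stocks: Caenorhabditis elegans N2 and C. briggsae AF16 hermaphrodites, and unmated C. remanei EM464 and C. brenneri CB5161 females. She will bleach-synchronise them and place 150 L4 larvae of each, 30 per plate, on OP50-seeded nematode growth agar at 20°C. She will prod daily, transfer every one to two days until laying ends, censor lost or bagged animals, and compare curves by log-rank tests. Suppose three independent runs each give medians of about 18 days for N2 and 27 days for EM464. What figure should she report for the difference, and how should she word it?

Let's start with what this method was built around: N2 hermaphrodites, which fertilise themselves, finish laying early and mostly stay on the lawn. EM464 females also grow well on OP50 at 20°C and respond to prodding, so the basic measurement transfers.

One difference is reproduction. Our N2 animals produce offspring while the virgin females don't. Could that cost nine days? Preventing self-fertilisation alone generally does little to N2 lifespan, and bagged animals are censored, so it is unlikely to explain the gap. Mating can shorten female life considerably, which is why we keep the word unmated in the description.

Virgin females may also wander off in search of mates. Censoring handles that unless the leavers differ in their prospects. To move a median from 18 to 27 days, we would need heavy losses concentrated among short-lived animals in all three runs. Early wandering is more likely just to reduce the sample size, and reporting the censored numbers lets readers judge it.

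Finally, either stock could be unusual for its species. N2 is laboratory-adapted, and EM464 has its own history in culture. That would matter if we were estimating a species-wide difference, but she wants baselines for these particular stocks. Their genetic peculiarities are part of what she set out to measure.

We can therefore report nine days, or a 50% longer median relative to N2. She could write: “On OP50-seeded NGM at 20°C, unmated C. remanei EM464 females had a median lifespan of about 27 days, compared with 18 days for self-fertilising C. elegans N2 hermaphrodites, about 50% longer in each of three independent experiments.” She should state which stage counts as day zero and give each run's deaths, censored numbers and log-rank result alongside it.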